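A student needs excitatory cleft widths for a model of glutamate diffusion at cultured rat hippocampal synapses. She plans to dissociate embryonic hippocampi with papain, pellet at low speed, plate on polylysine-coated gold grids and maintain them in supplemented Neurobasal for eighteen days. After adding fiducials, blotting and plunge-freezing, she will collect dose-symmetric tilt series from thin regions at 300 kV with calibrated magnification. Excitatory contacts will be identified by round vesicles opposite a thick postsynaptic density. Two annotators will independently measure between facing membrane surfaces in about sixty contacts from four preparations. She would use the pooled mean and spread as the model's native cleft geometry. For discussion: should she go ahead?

If these widths turned out wrong despite good calibration and agreement between annotators, I would suspect something that altered the cleft before imaging. Papain is my first candidate, since it can cleave the adhesion proteins that span synapses. However, the measured contacts form during the following eighteen days, with ample time for new protein synthesis, so neither digestion nor gentle pelleting should leave a mark.

Blotting comes much closer to the measurement. Evaporation can concentrate the medium, and a thinning film can flatten cells. Still, the interval before freezing is ordinarily seconds, and cleft spacing is held by dense protein bridges, making it less deformable than the bouton's overall shape. Thin regions should vitrify well, and there is no fixation, dehydration or embedding to cause shrinkage. Choosing those regions may favor smaller synapses, which would concern me for contact area, but I see little reason for a large effect on membrane separation.

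Could both annotators share an imaging error? The missing wedge blurs membranes lying parallel to the grid, but clefts seen edge-on remain measurable, and a gap of roughly twenty nanometers is comfortably resolved. Measuring between facing surfaces also gives the extracellular gap that a diffusion model needs. Round vesicles opposite a thick postsynaptic density are a reasonable identifier, with the density doing most of the work in unfixed material.

Finally, I ask whether the result is being stretched. Cultured synapses may differ from those in intact brain, but her model concerns cultured synapses. The pooled spread will include some measurement noise, whose size her paired annotations already help indicate.

I would tell her to go ahead as planned. I am fairly confident that the remaining risks of distortion and selection are small for the cleft widths this model requires.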